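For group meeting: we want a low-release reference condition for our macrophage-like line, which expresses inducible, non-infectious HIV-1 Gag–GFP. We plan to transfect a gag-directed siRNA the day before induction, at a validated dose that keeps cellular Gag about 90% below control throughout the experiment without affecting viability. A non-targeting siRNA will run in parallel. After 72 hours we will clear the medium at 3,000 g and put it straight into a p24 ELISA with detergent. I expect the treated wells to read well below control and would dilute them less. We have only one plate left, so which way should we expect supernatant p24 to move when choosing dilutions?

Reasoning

Expecting less p24 outside the cells assumes that the medium reflects newly made Gag, so I first ask whether an older pool could hide the knockdown. Macrophage-like cells can retain particles in internal compartments and release them later. Here, though, the siRNA goes in before induction and suppression lasts throughout, so there should be little earlier stock and no late rebound.

Could treated cells export so much more of their Gag that the medium reads higher? The siRNA acts on the message, so the low cellular level should reflect reduced synthesis. Release efficiency would have to rise roughly tenfold just to break even. Gag assembly is cooperative, so lowering its concentration should, if anything, make budding less efficient. General effects of transfection are shared by the non-targeting control, and unchanged viability argues against extra leakage from dying cells.

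Then there is what the assay sees. A 3,000 g spin leaves particles, small vesicles and free protein in the medium, and detergent exposes their contents. The reading is therefore total extracellular antigen, but all of it depends on the same suppressed message. Without viral protease, Gag-GFP stays uncleaved, and some p24 kits detect that form less efficiently than mature capsid. That would affect both groups alike, changing the absolute readings without reversing their order.

I am fairly confident that supernatant p24 will fall well below control, plausibly by around tenfold, though it need not track cellular Gag exactly. Diluting the treated samples less is the right choice. With one plate left, I would run each group at two or three dilutions, centering the treated series about tenfold less dilute than the control series.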